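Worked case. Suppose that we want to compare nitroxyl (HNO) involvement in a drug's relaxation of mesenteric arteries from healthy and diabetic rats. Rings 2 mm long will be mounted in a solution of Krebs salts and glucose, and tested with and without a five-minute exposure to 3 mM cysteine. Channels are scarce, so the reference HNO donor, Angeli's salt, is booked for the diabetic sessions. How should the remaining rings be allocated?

Before counting rings, notice that a test checked in one group is being trusted in another. Whenever a probe's performance depends on its surroundings, a difference in detection can pass for a difference in biology.

Cysteine is such a probe. With no chelator present, it can shift the Angeli's salt curve severalfold in diabetic arteries, yet leave it essentially unmoved in healthy ones, even when freshly added. Copper-driven oxidation of HNO to nitric oxide is the likely, unproven, reason for the failure. This schedule could thus suggest, falsely, that diabetes switches the drug's mediator to HNO.

Overlapping curves in this buffer say nothing about HNO, however many rings are used. First add EDTA, which restores inhibition, at about 26 µM throughout. Then allocate rings in sets of four in both groups: drug and Angeli's salt, each with and without cysteine. Interpret a group's null result only if its own reference is inhibited. Analyse both pEC50 and maximum, since a fall in either supports, without establishing, a role for HNO.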